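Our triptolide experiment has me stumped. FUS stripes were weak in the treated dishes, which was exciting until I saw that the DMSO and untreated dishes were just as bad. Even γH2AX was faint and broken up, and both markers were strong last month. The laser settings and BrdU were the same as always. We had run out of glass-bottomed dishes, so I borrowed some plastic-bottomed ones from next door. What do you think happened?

The plastic dishes are almost certainly to blame. Standard culture plastic is much thicker than a coverslip, so it blurs the laser focus, and it can absorb some UV too. Your usual settings would have delivered less damage, explaining why both markers were weak in every group. Plastic also dims the images and adds background. This run tells you nothing about triptolide either way.

For the next attempt:

1. Get your usual glass-bottomed dishes, normally #1.5. If you can't wait, grow cells on glass coverslips and irradiate them in a coverslip chamber.
2. Run one untreated glass dish beside a plastic one, using the same BrdU, settings and antibodies. Fix at your usual time. Strong stripes on glass alone settle it.
3. If glass is also poor, have the laser output and alignment checked, since unchanged settings don't guarantee unchanged power. Then try fresh BrdU on subconfluent cells, which must be cycling to incorporate it.
4. Once controls look right, repeat all three conditions together. Measure FUS within the γH2AX tracks and check that γH2AX is comparable between groups.

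If you have to use polymer, choose thin imaging-grade bottoms and recalibrate the dose. Turning up the power through ordinary plastic won't restore the focus and can burn the dish.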